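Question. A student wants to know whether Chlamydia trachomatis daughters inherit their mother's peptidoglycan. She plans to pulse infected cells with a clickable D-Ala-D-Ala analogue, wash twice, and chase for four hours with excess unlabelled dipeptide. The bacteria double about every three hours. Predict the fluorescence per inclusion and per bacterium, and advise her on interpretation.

Model answer. The design treats the amount of a mark as a record of its history. However, when gain and loss are matched, the amount stays constant however fast both run. At a repaired DNA break in yeast, an acetyl mark of new histones can stay level during deposition, probably because enzymes erase it as it arrives.

Here, breakdown removes label while probe retained through the wash replaces it. Fluorescence per inclusion should stay roughly flat, and fluorescence per bacterium should halve each generation. She would see apparent inheritance even if little original wall survived.

Chlamydia in fact turns its wall over rapidly, and unlabelled dipeptide only slightly reduces relabelling. She should add a chase with the reversible MreB inhibitor MP265 at 125 µM, checked for its ability to prevent labelling, and sample closely for an hour beside vehicle controls. Most label should vanish within 30 minutes. She should then withdraw the inhibitor and fix after 30 and 60 minutes without probe. Reappearing signal would show that labelled wall need not be old wall.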